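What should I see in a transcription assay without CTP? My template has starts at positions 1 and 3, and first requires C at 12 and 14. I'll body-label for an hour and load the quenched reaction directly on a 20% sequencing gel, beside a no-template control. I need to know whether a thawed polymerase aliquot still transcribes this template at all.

Best answer: Most people would worry about losing such tiny RNAs during precipitation, but you're loading directly.

More interesting is that two of your possible products have the same size. Things that coincide on the one scale you measure get counted as one, much as a drug crystal can pass for amorphous material by sharing a Raman band. Omission stops can leak, so RNA starting at 3 may pass 12 and halt before 14. That gives 11 nucleotides, exactly what the upstream start gives at the first stop. The longer band therefore sets only a ceiling on upstream initiation.

To be misled, though, you would have to credit that band to a particular start. You're asking whether the enzyme works, and either origin means that it does. If it's active, expect template-dependent bands at 9 nucleotides, 11, or both. Run it as planned and count either as a yes.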